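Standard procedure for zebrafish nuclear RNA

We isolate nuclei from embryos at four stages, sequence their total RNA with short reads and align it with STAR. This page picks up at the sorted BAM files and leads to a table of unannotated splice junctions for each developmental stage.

Nuclear RNA is rich in intronic repeats, and STAR can invent introns by splitting unspliced reads between neighboring copies.

1. Run EASTR on every BAM first. It tests whether a junction's two flanks are similar and occur repeatedly in the genome, which catches artifacts that pass motif, overhang and replicate checks.
2. Delete the flagged alignments before counting, since they probably represent no splicing. Keep other junctions within repeats, as some are real.
3. Report each stage's flagged fraction, because changing repeat expression can look like changing splicing.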